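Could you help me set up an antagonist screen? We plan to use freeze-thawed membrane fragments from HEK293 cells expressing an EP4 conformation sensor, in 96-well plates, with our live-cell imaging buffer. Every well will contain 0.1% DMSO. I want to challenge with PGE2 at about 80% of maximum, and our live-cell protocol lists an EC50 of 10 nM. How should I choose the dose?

Solvent is the usual worry in a screen, but yours is low and equal in all wells. I would look instead at your only potency figure, which comes from a different preparation. Affinity describes a protein in its surroundings, so it can change when they do, even with a readout that involves no amplification.

Your cellular figure suggests 40 nM. If potency falls in fragments as it can for EP4, that would give only 12 to 29% of maximum, and real inhibitors could vanish into the noise.

Prostanoid receptors can lose affinity when cells are broken, even in matched buffer. The cause is unknown and results differ between laboratories, so plan for an EC50 of 100 to 300 nM, and then measure it. Run eight half-log points from 3 nM to 10 µM on fragments, with intact cells alongside, and confirm both plateaus before normalizing. With a Hill slope near one, screen at four times the EC50 you find in fragments. Antagonist affinity can also weaken about tenfold, so report your hits' potencies as fragment values.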